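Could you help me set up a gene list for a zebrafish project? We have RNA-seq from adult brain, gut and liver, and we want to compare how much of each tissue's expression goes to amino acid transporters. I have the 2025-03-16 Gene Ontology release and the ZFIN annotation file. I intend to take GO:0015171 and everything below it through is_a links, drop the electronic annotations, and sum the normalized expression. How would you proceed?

Read the descendant terms before you sum anything. Your release places glutamate-gated ion channels (GO:0004970) under amino acid transporters. Glutamate opens these channels, but inorganic ions pass through. Dropping electronic annotations cannot fix this, because the genes are correctly annotated and the mistake lies between terms. These receptors are abundant in neurons, so they would inflate your brain total in particular.

1. Export GO:0015171 and its is_a descendants, each with its definition and directly annotated genes.
2. For every term that supplies genes, ask whether the definition means that an amino acid crosses a membrane. Binding and gating do not count. Follow any doubtful term up to the root to find the bad link. Spend most of your effort here.
3. Define the allowed terms as the root and its descendants, minus GO:0004970 and its descendants. Subtract any other faulty branch in the same way.
4. Collect genes with a curated, direct annotation to an allowed term. Avoid ready-made propagated gene sets, which may have inherited the error. A gene annotated to a removed term stays if it has separate, valid transport support.
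5. Tabulate the list by family, domain and other functions, and investigate surprises. The gria, grik and grin receptors should be absent, while the slc1 glutamate carriers should remain.

For a second check, describe the proteins in several ways, such as composition and embeddings. Standardize each representation, keep the principal components explaining 95% of the variance, and run an Isolation Forest. Look up proteins flagged in at least half of the representations. Real transporters can be flagged, and a large receptor family can cluster together and escape, so let function decide.

Then calculate your tissue totals. This one branch does not tell us how common bad links are, so repeat the reading whenever you change class or release.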